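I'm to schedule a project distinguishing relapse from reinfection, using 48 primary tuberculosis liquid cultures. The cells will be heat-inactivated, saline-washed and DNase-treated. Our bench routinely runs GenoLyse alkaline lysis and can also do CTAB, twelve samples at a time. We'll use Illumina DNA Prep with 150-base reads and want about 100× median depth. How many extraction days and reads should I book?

Human DNA swamping the reads is the usual worry, but the wash and DNase already address that.

My timetable depends more on whether I assume that a convenient treatment ruins the measurement. Those assumptions breed needless detours, because the feature being measured can be tougher than expected. Fly brains with lactate sensors seem to demand live imaging, yet differences between genotypes remain readable after brief cold fixation.

My equivalent is supposing that alkali leaves no double strands for tagmentation. I'd then book four CTAB batches of over eight hours each, probably overestimating the labour.

Purified GenoLyse extracts can give mapping and depth like CTAB's, for reasons not established. So I'll book a pilot first, including low-yield cultures: ten minutes at 95°C, sodium acetate and ethanol precipitation for an hour at −20°C, then an equal volume of AMPure XP beads. The result will apply only to that reagent, as Xpert buffer fails despite high yields. I'll include the roughly 600 bp mycobacterial PCR that picks up that failure. At about 22× per million reads, I'll reserve five million per culture, or 240 million overall, and fix the extraction days once the pilot has sequenced.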